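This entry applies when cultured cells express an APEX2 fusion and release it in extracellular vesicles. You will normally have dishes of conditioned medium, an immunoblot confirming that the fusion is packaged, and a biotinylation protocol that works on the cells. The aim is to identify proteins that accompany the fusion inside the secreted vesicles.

Signal comes from biotin deposited during the peroxide pulse. On the dish, cells can label while the dilute vesicles stay blank.

1. Remove the medium before labelling, because later concentration cannot restore missing signal.
2. Clear it, ultrafilter tenfold and precipitate with polymer to gather the vesicles into a pellet.
3. Give the intact pellet 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute, pipetting gently to avoid losses.
4. Quench, lyse and blot against a no-peroxide pellet, because the supporting evidence is narrow and each fusion needs checking.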